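Under bright blue light, an artery engineered with a light-gated channel contracts almost fully even when a drug blocks its native calcium channels. Calcium probably enters through the engineered channel instead. Dim light reveals how effective the drug is.

In immune cultures, some vaccine additives halt T cell division by inducing both nitric oxide and prostaglandin E2. Blocking nitric oxide barely helps, and its importance emerges only when prostaglandin production is blocked too. In both cases, an outcome survives the loss of something that normally produces it.

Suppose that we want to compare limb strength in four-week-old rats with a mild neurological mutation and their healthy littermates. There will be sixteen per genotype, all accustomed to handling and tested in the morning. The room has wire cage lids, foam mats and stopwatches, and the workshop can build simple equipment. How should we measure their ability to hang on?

The obvious choice, timing a hang from a lid, records an outcome with several possible sources, so one could cover for another.

| System | What is lost | What may cover for it | Readout |
|---|---|---|---|
| Artery | Native calcium entry | Engineered channel | Force |
| Culture | Nitric oxide | Prostaglandin E2 | Suppression |
| Rat | Grip strength | Hind paw hooks, tail, stillness | Hang time |

Weak rats might therefore be declared normal. Impaired mice can match healthy hang times, probably by these tactics, so even a large sample cannot exclude weakness. In rats this is a suspicion to check.

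- Film a pilot on the lid, comparing movement, hooking and tail wrapping between genotypes.
- If styles differ or most rats reach the cutoff, use a single rod too narrow to walk on. Mice need one 3 mm thick, about 60 cm above padding, so adapt this until most healthy rats succeed after practice.
- Interpret failure cautiously, since a rod also demands coordination.
- Run three 60-second trials, recording falls, hindquarter lifting and travel, and count reaching an end post as success.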